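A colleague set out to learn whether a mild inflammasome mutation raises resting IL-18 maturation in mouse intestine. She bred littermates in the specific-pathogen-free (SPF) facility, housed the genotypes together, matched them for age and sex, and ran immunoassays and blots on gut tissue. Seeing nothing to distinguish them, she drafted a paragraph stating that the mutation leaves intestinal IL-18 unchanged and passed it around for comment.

Most IL-18 in a normal mouse intestine depends on the microbiota. That induced supply can obscure a modest contribution from a mutation, and her careful matching only made it equal between groups. The paragraph should call the result inconclusive.

To resolve it, she should have the line rederived germ-free, after checking serum IL-18 for a signal that would help justify the months involved. Wild types then lose nearly all their intestinal IL-18, while mutants may keep theirs. She needs homozygous and wild-type littermates from verified sterile isolators, plus matched SPF groups, which also guard against losing a microbe-dependent phenotype.

Whole ileum and colon from all four groups should be assayed together and normalized to protein. For each segment, she should test whether the genotype gap is greater without microbes, and require a stronger 18 kDa band before writing "maturation."

Masking is a probable explanation with support from just one line. Seeing her own wild-type values drop steeply in the isolators would confirm that the background has been removed.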